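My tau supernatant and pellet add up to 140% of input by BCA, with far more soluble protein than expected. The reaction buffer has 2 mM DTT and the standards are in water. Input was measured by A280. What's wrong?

It's almost certainly the DTT, which reduces copper in the BCA assay and reads as protein, mostly in your supernatant. Confirm by reading buffer alone against water.

1. Remove the DTT by precipitation, or use a reducing-agent-compatible BCA kit. Buffer-matched standards can suffice if the background is small, but use buffer incubated alongside the reaction, since DTT oxidizes.
2. Measure input and both fractions by the same assay, ideally with tau standards. Tau lacks tryptophan and absorbs weakly, so A280 and BSA-calibrated BCA can disagree.
3. If recovery is still off, run equivalent proportions of input, supernatant and fully solubilized pellet on SDS-PAGE. Coomassie densitometry is unaffected by DTT and works on your remaining samples.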